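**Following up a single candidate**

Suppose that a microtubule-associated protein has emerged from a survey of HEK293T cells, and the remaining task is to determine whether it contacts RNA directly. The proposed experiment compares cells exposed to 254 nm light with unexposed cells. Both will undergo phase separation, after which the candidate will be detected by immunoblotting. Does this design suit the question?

It does. UV is a costly default during discovery, when 0.1% formaldehyde recovers much more protein from HEK293T cells. Here the question is direct contact, which formaldehyde cannot establish at any yield, since it might capture a protein through its partners.

Irradiate at 400 mJ/cm², process both samples with and without RNase release, and blot equal shares of the final organic phases. A band requiring both light and RNase supports direct binding, whereas an empty lane may only reflect low recovery. Carry out the UV comparison as proposed.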